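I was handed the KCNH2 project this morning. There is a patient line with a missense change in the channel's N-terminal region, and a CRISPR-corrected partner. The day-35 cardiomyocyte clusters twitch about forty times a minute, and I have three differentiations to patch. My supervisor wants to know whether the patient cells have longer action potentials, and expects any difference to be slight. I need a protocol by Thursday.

An action potential's length depends partly on the voltage it starts from. If this variant closes hERG faster, my patient clusters may drift further positive late in diastole. Stimuli would arrive before that happens, so pacing alone could erase the effect I am after.

I will therefore prespecify spontaneous and paced APD90, testing each at 0.025. Every recording starts with 1–2 minutes of free beating and zero holding current. Then I will pace for a minute at 1 Hz, going slower wherever the rhythm allows. Runs at 2–4 Hz stay secondary, with capture fractions listed, because long-APD clusters fail first.

From at least ten consecutive stable beats, I need APD20, APD90, cycle length, upstroke velocity and take-off voltage. The most negative voltage alone could miss the drift.

If only spontaneous APD differs and the longer line beats more slowly, I will compare overlapping cycle lengths. A take-off gap that closes under pacing would suggest a diastolic cause. That mechanism is only inferred, so I should measure hERG deactivation too.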